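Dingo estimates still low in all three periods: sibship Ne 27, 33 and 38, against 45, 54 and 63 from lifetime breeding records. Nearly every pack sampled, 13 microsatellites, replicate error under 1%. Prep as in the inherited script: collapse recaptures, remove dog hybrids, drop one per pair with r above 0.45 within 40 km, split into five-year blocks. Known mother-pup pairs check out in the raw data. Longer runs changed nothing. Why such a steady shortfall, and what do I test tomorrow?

My best bet is the 40 km filter. Removing siblings normally raises Ne, but with nearly every pack sampled, thinning beyond territory scale can lower it enough to give your steady ratio of 0.6. Why is uncertain, but it may discard neighbouring breeders along with undispersed pups, or leave too small a sample for 13 markers.

Next I'd suspect false half-sibships. Five-year blocks mix generations, and 13 microsatellites struggle to separate half-sibs from aunts, grandparents and cousins. Longer runs wouldn't help either problem.

Tomorrow, take your best-recorded block through these steps:

1. Rerun the script with no relatedness filter, then at about half, one and two local territory widths, noting sample sizes. Confirm that IDs, genotypes and missing-data zeros survive export, since your mother-pup checks only validate the raw data. Randomly subsample the one-territory set to the 40 km sample size to check for a size effect. If Ne recovers at territory scale, use the distance that tracks your breeding records across all three periods. Otherwise, continue with the unfiltered version.

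2. Calculate sibship Ne from the recorded parents of those same animals. Assuming random mating, it is roughly 4/(H + 2F), where H and F are the proportions of all pairs that are half and full siblings. A result near the breeding-record value implicates the genetic assignments (step 3), while a low one implicates sampling or the benchmark (steps 4 and 5).

3. Compare inferred siblings with the records. If there are too many half-sibs, supply known mothers and candidate parents, and compare no sibship prior with one based on recorded family sizes. Try monogamy as a sensitivity check, keeping it only if the records support it.

4. Rerun by birth year, with only pups as offspring. This separates generations but estimates annual effective breeders (Nb), which can fall below generational Ne when dominant pairs monopolise breeding. Check too whether some litters were sampled much more completely than others.

5. Audit the lifetime calculation. Omitting animals that never bred can understate reproductive variance and inflate Ne in every period. Count parents and offspring at the same life stage.

If that doesn't settle it, simulate genotypes down your pedigree and run them through the script, with and without the filter, to measure the bias. Should the markers prove too weak, lead with the demographic estimate and use sibship to support the upward trend.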